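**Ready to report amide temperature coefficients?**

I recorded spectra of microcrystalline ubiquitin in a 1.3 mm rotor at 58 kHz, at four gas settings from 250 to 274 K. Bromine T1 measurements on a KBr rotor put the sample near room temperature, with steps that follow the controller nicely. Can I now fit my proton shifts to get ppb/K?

Your coefficients could come out a third too small. Near room temperature, T1 changes little and can exaggerate the span by half while following the controller. It can also disagree with KBr's shift thermometer by about 10 K.

Labs' experiences vary, so check yours. At identical spinning and gas flows, measure both T1 and the drift-corrected ⁷⁹Br shift (−0.025 ppm/K, anchored at a known temperature under slow spinning). Then run sealed neat methanol: T(K) = 409.0 − 36.54Δ − 21.85Δ², with Δ the peak separation in ppm. Adopt methanol's scale if either KBr span agrees within 1–2 K.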